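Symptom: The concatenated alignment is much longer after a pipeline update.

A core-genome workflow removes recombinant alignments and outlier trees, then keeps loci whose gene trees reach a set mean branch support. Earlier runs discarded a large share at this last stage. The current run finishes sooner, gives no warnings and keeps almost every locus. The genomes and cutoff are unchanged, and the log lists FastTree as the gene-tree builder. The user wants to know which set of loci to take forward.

Remedy: Rescore the loci with IQ-TREE in fast mode before using the larger set. Launch one single-core job per alignment with `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`. Start with a sample if you want a quick diagnosis, and check whether the earlier runs used IQ-TREE.

Likely cause: A cutoff chosen for SH-aLRT values is being applied to FastTree's much higher SH-like values. Putting both on a 0–1 scale does not make them equivalent, and a filter that once removed around half the loci may now remove very few. Poorer model fit in FastTree is the suspected reason. Searching more thoroughly should not be expected to cure it.

Complete the repair as follows.

1. Take the mean over every internal branch of each new tree, counting zeros, and divide by 100.
2. Apply an initial cutoff of 0.7–0.75. Review the spread of scores and the percentage passing. A sharp fall on the same alignments points to the change of program.
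3. If runtime is a problem, restrict the models with `-mset`. A run lasting several times longer than with FastTree is normal.
4. Where FastTree is required, run `FastTree -nt -gtr -gamma` in double precision and give it its own cutoff. Score about 50 representative loci both ways and select the value, usually higher, that best recovers the IQ-TREE selection. Because this calibration is unproven, test it on additional loci. Return to IQ-TREE if the two rank loci very differently.
5. Estimate the concatenated tree with IQ-TREE, selecting models and repeating the search independently several times.
6. Set it beside the tree from all screened loci. Similarity carries little weight when the inputs barely differ.
7. Record the program, model, cutoff and percentage kept.

Limits: The gap may differ for proteins or deep divergences, and restoring the filter does not ensure a more accurate species tree. Workflows that never select loci by support need no recalibration.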